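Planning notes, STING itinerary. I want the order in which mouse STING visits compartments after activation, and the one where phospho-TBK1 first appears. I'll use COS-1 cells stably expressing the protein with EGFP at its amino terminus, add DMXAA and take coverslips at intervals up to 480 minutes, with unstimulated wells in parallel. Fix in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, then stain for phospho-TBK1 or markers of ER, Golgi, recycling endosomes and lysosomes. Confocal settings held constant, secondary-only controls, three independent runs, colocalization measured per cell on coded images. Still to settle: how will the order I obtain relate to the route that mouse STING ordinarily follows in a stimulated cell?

The main thing to weigh is whether EGFP could redirect the protein. To do that, it would have to disturb membrane insertion or mask a sorting signal. STING has no cleaved signal peptide, and its amino terminus faces the cytosol, so the tag need not cross a membrane. The ligand-binding domain and the tail that recruits TBK1 and the AP-1 sorting adaptor are carboxy-terminal and remain free. The tag or expression level might shift the timing, but neither is likely to reorder the compartments. Expression high enough to activate STING without ligand would show in my unstimulated wells as perinuclear accumulation and phospho-TBK1.

The monkey host is also reasonable. The trafficking machinery is conserved among mammals, and DMXAA is selective for mouse over primate STING, so the response will come from my construct. COS-1 cells also help spatially, because their recycling endosomes sit inside a ring of Golgi, making the two easier to distinguish.

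As rough estimates, I expect Golgi arrival within 15–60 minutes, recycling endosomes at one to three hours, and lysosomes after that, with the green signal fading as the protein is degraded. I'll sample closely during the first hour to catch the onset of phosphorylation.

The order I obtain should therefore be the ordinary route: ER, Golgi, recycling endosomes, then lysosomes, with phospho-TBK1 first appearing at the Golgi, most likely on its trans side.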